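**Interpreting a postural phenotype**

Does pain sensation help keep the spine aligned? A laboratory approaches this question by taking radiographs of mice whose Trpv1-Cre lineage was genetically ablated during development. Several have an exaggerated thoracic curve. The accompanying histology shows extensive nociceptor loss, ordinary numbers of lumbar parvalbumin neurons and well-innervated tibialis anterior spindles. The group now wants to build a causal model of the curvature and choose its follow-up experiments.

A model running straight from absent pain to a curved spine would overlook a competing cause, which is lost feedback from back muscles. Trpv1 is expressed prenatally in proprioceptors that innervate those muscles and contact median motor column neurons, exposing them to the ablation. Limb proprioceptors follow a different molecular program and make up most of the lumbar population. Losing half the back type would trim lumbar totals by only about 5%.

The first follow-up should therefore be anatomical, with littermates as the reference. Tally neurons positive for parvalbumin and Runx3 in T6-T9 ganglia, where the same loss would approach a third. Use VGLUT1 and neurofilament to obtain absolute counts of innervated spindles and tendon organs in matched pieces of erector spinae. Then score VGLUT1 contacts on ChAT-labeled motor neurons, column by column. Lumbar sections offer the limb-supplying lateral column as an internal control.

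If the back pathway is depleted, the curvature cannot be assigned solely to missing pain or temperature input. Whether such depletion itself alters posture remains unproven and would need a separate test.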